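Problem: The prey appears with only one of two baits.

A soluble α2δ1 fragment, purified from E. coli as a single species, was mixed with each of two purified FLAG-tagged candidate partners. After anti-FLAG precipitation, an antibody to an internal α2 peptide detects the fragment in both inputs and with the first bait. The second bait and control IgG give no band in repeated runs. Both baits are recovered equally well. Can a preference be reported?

The fragment was made in E. coli, so both baits were offered the same unglycosylated protein. Antibodies to separate epitopes, such as the α2 N terminus and δ1, are needed with tissue α2δ1, where partners may bind differently modified pools and one antibody can miss some. This preparation has no such pools, and the input shows that its only form is detectable. Read the blot as usual. Subtract IgG background from unsaturated bands, normalize to recovered bait, and report that the fragment prefers the first partner under these conditions.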